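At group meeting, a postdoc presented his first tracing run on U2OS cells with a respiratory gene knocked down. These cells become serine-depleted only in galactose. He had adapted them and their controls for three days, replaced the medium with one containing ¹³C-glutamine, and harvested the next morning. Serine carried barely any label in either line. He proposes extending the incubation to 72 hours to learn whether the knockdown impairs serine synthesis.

Waiting longer is unlikely to rescue this design, because glutamine supplies little label to 3-phosphoglycerate even over three days. He should leave the adapted cells in their galactose medium, spike in [U-¹³C₆]glucose, and extract 10 to 30 minutes later. Although glucose is not their growth sugar, it labels the precursor rapidly, and so brief an encounter need not undo the defect. He should first verify that both lines have substantial, comparable 3-phosphoglycerate labeling. Smaller M+3 fractions of phosphoserine and serine in the knockdown would then indicate a block in serine synthesis.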